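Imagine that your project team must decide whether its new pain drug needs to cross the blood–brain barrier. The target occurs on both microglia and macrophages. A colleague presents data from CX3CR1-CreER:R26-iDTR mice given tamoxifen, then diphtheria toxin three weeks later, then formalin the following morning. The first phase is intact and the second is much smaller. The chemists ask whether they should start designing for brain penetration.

Before you answer, ask which cells were missing that morning. We wait three weeks so that monocytes and skin macrophages escape the toxin. Macrophages in the dorsal root ganglia get no such protection. They can drive pain, and they sit outside the barrier, so these data could support either chemistry programme.

Does the spared first phase settle it? No, because depleting macrophages with clodronate can give the same picture. Nor is intraperitoneal clodronate a dependable control here, since it may leave the ganglia untouched.

What helps is that the two populations return at different speeds. Repeat the experiment, delivering formalin on the third day after toxin ends. You should then have replenished ganglia and a cord still short of microglia. The evidence for that interval is narrow, so demonstrate it in those very mice: compare Iba1 counts in dorsal horn and ganglia, and F4/80 counts in paw skin, with controls.

If only the cord counts are low and the effect persists, central exposure becomes a reasonable goal. Remember, though, that newly returned macrophages may not behave normally.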